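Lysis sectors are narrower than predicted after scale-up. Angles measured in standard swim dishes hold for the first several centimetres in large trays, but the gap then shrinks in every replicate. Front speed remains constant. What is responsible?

My best bet is chemotaxis steering susceptible cells back into the gap. Killing leaves attractant unconsumed there, which bends the gradient and draws both flanks inward while the front keeps its speed. A small dish shows only the early, nearly straight boundary, so extrapolating its angle overestimates clearing. The flanks can eventually rejoin, leaving a narrow infection that travels with the front.

The shape alone doesn't prove it, and larger trays also give phage-resistant mutants more time to take over. Look at how the gap closes. Resistance usually produces fans or bulges from particular points, starting at different distances in different replicates. Smooth, symmetrical narrowing at the same distance favours steering.

To settle it, pick cells from the closing edge and from an unaffected part of the front, streak to single colonies, and test about ten of each against phage dilutions alongside the ancestor. Also titre equal agar plugs from the sector edge at several distances, sampling as the front passes, to see whether phage is keeping up.

If the isolates are sensitive, fit the full curved boundary with phage transport, separate nutrient and attractant, and several infected stages. Titres need not fall for the gap to shrink. If they are resistant, start from fresh single colonies and either restrict measurements to the early region or add a resistant population to the model. If neither explanation fits, repeat with fresh cells on a tray preincubated for the same duration to test for agar ageing.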